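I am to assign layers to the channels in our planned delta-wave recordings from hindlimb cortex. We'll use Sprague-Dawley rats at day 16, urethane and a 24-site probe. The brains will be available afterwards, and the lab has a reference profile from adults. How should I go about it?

My only template comes from animals in a different physiological state. Such templates project their own subjects onto new ones, as when marble-burying norms predict plenty of digging from nursing mice, who hardly dig with pups present. If I anchored on the adult reversal, I'd call the pups' crossover layer II–III and label deep channels too superficially.

At this age it actually lies in IV–V, spread around 750–900 µm, with the greatest negativity in VI. Thickness is already adult-like; the middle-layer currents lag, so rescaling won't help. I'll mark each track, align channels to the pia and read layers from sections. I'll divide histological depths by the shrinkage factor, the square root of section area after processing over area before.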